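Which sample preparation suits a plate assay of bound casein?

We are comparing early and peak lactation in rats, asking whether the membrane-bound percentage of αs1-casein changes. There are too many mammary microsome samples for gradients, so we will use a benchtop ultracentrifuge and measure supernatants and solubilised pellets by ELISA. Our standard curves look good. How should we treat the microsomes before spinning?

Most people would reach for carbonate at pH 11.2, perhaps adding saponin, DTT and 1 M KCl. Even that combination leaves luminal protein in casein-laden microsomes, and your ELISA would count it as bound. Spot checks by flotation would falsely reassure you, because some of the leftovers float.

Use saponin under conditions that break up casein micelles. For each 100 µg of protein, use a final 250 µl of 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% Tween 20 and 0.1% saponin, plus protease inhibitors. Hold at 4°C for 30 minutes and centrifuge for 60 minutes at 110,000 g. Give the pellet a 15-minute wash in 10 mM HEPES pH 7.4 and recentrifuge.

Calculate the percentage retained as 100 × pellet / (pellet + supernatant + wash), using total amounts. Expect something approaching a fifth. Dilute samples well and match the standards' buffer, since DTT can disturb antibodies.

The case for this buffer over carbonate is qualitative, so blot samples from both stages. Calnexin should pellet, while β-casein and protein disulfide isomerase should be essentially cleared.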